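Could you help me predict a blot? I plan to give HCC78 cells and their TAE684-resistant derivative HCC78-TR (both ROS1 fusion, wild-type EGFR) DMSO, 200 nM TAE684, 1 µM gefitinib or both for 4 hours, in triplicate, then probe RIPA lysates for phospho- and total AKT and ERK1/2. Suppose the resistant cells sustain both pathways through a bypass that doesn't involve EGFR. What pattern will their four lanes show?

Let's start with what feeds AKT and ERK in each lane. In DMSO, the resistant cells have their bypass plus whatever ROS1 still contributes. With TAE684 we take away ROS1, but the bypass keeps both pathways running. With gefitinib we take away EGFR, which by our assumption the bypass doesn't need. With both drugs, we still haven't touched the bypass.

We should ask whether 1 µM gefitinib could lower the signals through another kinase and make the cells look EGFR-dependent. It does have other targets, such as RIPK2 and GAK, but these aren't usual drivers of AKT and ERK. To change our picture, it would have to shut down most of the bypass's output. The likely candidates, such as MET, FGFR, IGF1R or activated RAS, are essentially unaffected at this dose in cells, so that is unlikely. We might also lose a little background ROS1 or EGFR input, but a bypass able to sustain both pathways leaves room for only a modest dip.

So we expect phospho-AKT and phospho-ERK1/2 to persist in all four resistant lanes, at about the DMSO level, with total AKT and ERK unchanged over four hours. The telling comparison is that the combination looks like TAE684 alone, whereas an EGFR bypass would make the phospho-bands collapse in that lane. In the parental cells, we should see both signals fall with TAE684, alone or combined, which shows that the drug was active.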